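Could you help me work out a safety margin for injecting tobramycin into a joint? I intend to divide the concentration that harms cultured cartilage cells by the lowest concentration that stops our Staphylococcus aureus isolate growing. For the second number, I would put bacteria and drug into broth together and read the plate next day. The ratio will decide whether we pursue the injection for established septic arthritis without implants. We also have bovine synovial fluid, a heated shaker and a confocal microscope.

Measure your denominator in synovial fluid, on bacteria that have had time to aggregate. In shaken bovine fluid, S. aureus forms microscopic aggregates that become visible clumps within hours. Inhibition there can take roughly 4–30 times the broth concentration, and typically severalfold more after a six-hour delay. If tobramycin follows suit, your proposed ratio would overstate the margin.

Labs get differing results, so pilot your isolate in your fluid lot. Shake about 10^5 colony-forming units/ml in 50 µl per well at 37°C and 200 rpm. Inspect hourly, and size SYTO 9-stained aggregates at 2, 6 and 9 hours and overnight. If none form, simply compare fluid with broth.

Otherwise, choose one dosing time for microscopic aggregates and another for visible clumps, since infected joints can hold both. Match loads using counts from dispersed spare wells. Add 50 µl of double-strength tobramycin dilutions in the same fluid to intact cultures, with load-matched broth and fluid controls dosed at inoculation. Centrifuge and read after 24 hours.

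Calculate a margin for each size, and base the project decision on the smaller one.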